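A biochemist might reasonably assume that if removing a methyl group from DNA leaves a protein's affinity unchanged, the protein ignores that group. Yet the methyl can matter, with the loss probably offset by a rearranged complex.

Lamins, which form a mesh lining the nucleus, mislead similarly: a mutant that barely assembles can stay in place through its lipid anchor. Each measurement misses a loss because something else makes it good.

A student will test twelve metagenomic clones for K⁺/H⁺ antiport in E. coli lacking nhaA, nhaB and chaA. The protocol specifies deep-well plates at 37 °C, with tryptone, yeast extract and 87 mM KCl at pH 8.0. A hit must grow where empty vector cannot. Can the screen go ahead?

This rule assumes that nothing makes good the missing activity, although an endpoint cannot distinguish a backup from the original.

- **Outcome:** growth matches affinity and location.
- **Missing part:** antiport matches the methyl and assembly.
- **Backup:** potassium-assisted tolerance, probably from remaining host transporters, matches rearrangement and anchoring.

The empty vector will grow, so even active clones will miss the criterion.

Before starting, remove KCl from the recipe and hold pH 8.0 with 100 mM HEPES–Tris, adding no KOH or NaOH. Keeping KCl and moving to pH 8.5 risks losing true hits. Include a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only one, and score at 24 hours, provided that the former is the only control to grow.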